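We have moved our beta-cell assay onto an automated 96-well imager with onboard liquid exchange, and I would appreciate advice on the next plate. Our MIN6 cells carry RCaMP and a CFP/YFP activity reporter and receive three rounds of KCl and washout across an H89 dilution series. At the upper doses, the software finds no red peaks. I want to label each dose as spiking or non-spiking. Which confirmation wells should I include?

Most people would first add ionomycin wells to show that RCaMP works. However, ionomycin produces a large Ca²⁺ rise, and an indicator with a Kd near 1 μM can pass that test while missing small spikes. Your apparent cutoff dose could simply mark its detection limit.

For vehicle and every dose, add matching wells expressing RCaMP with YC-Nano50, whose Kd is roughly twentyfold lower. Omit the activity reporter there, because the imager cannot separate two CFP/YFP sensors.

Use one dispensing program throughout, including buffer-only exchanges. Pretreat with H89 and maintain each dose through all washes. Export background-corrected yellow/cyan ratios and red intensities, normalized to baseline, and check that both follow all three vehicle pulses.

Label a dose "spiking in parallel wells" when YC-Nano50 rises with KCl, exceeds the dispensing artifact, and recovers, even if RCaMP stays flat. Where neither moves, use "no detectable spikes" only after showing that YC-Nano50 can rise above its resting ratio. Ionomycin is useful for that check. Avoid ranking spike sizes by YC-Nano50, which saturates and buffers Ca²⁺, and keep RCaMP for the larger rises.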